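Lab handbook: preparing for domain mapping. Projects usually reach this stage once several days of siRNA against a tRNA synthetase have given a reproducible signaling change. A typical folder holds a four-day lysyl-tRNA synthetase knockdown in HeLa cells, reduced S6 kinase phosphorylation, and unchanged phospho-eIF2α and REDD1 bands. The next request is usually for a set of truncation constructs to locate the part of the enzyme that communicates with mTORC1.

Before ordering constructs, establish whether reduced translation could explain the phenotype. Otherwise, your rescue experiments may only map the regions needed to charge tRNA.

1. **Measure protein synthesis on the day you score signaling.** This matters most, because cells can lose about two-thirds of their synthesis while those two bands look normal. Phospho-eIF2α reports just one route to inhibition, REDD1 abundance depends on degradation as well as production, and equal loading conceals proteome-wide losses. Give [³⁵S]methionine/cysteine for two hours with full nutrients and serum, then count acid-precipitable label. Include non-targeting siRNA and background wells pretreated for 30 minutes with 100 µM cycloheximide.

2. **Calculate what remains.** Normalize to cell number or protein so that sparse wells do not mislead you, then take (knockdown − background)/(non-targeting − background). The markers have been checked in very few settings, so only this number tells you your deficit.

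3. **Deplete a second synthetase equally deeply and label those cells too.** If it spares translation, its lack of a phenotype cannot show that your target is special.

4. **Deplete the core mTORC1 component Raptor and measure synthesis.** Because mTORC1 controls translation, this estimates how much of the decline could follow from the signaling change.

5. **Match any deficit in depth and duration.** Bracket it with cycloheximide doses for all four days, changing drug and medium daily, since brief exposure misses adaptation. Repeat with lactimidomycin, which acts differently, to guard against drug-specific effects.

6. **Report total S6 kinase alongside the phospho/total ratio.** Prolonged inhibition can move them in opposite directions.

7. **Decide about cloning.** If the drugs mimic the knockdown, hold off, because reduced translation may suffice. If they do not, general inhibition is an unlikely cause and mapping is reasonable, although selective loss of a regulator remains possible.

Until step 1 is done, record that synthesis was not measured, and leave out any reassurance about it.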